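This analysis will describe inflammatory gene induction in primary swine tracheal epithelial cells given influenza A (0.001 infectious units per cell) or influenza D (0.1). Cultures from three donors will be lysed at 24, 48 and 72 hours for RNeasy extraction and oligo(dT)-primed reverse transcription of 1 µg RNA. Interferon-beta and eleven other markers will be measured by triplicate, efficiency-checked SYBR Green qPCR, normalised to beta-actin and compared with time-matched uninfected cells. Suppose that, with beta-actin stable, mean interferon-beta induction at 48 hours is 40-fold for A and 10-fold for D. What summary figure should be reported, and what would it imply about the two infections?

Your two fold changes share a denominator, so I'd first ask what that contains. Resting cells make very little interferon-beta RNA, and the gene has no introns, so genomic DNA surviving RNeasy could supply much of the uninfected signal. That would compress both fold changes, possibly substantially, but largely cancel between viruses. If the entire baseline were DNA, similar in every sample, the ratio would move only from 40/10 to 39/9, or about 4.3. DNase treatment and no-RT wells will show whether the individual values are underestimates.

The inocula do not cancel. A starts a hundredfold lower, but 48 hours permits several replication cycles, so it may by then occupy as many cells as D or more. Bulk RNA combines the number of responding cells with the response per cell, which means you cannot correct by dividing by input dose.

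Secreted protein could also diverge from transcript, particularly through influenza A host shutoff. That would matter for a claim about cytokine output, but your stated aim is gene induction, which RNA measures directly.

I'd report 40-fold induction for A and 10-fold for D at 48 hours, about 5.3 and 3.3 on a log2 scale, giving a roughly fourfold difference. Calculate these as geometric means from each donor's ΔΔCt, and plot the three donors across all time points with the doses stated. Both infections induce interferon-beta transcription, and A produces more transcript at that time despite its lower inoculum. Whether A is a stronger inducer per infected cell would require infected-cell counts alongside these data.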